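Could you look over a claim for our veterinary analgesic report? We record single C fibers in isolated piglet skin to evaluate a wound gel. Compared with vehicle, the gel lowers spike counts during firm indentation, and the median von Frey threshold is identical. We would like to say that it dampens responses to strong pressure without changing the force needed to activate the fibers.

Remeasure threshold before claiming that. Filaments often differ 1.5- to 2.5-fold, so even a 50% rise can leave the median unchanged.

At each fiber's most sensitive spot, apply a continuous, feedback-controlled ramp, initially 0 to 100 mN in 10 seconds, and read the force at the first spike. Match tip and rate between groups. Claim preservation only if the confidence interval for the gel-to-vehicle ratio excludes a meaningful shift. Support for the ramp's greater sensitivity is indirect, so check by testing the same fibers both ways.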